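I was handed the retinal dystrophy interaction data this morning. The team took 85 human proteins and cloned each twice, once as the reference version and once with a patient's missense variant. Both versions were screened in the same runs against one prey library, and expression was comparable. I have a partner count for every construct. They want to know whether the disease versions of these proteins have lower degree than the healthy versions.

Each protein serves as its own control here, and that settles the design. I would worry if I were comparing retinal disease genes with other genes. Such lists are concentrated in particular processes, those processes differ in connectivity, and I would need to swap genes into control sets until their functional composition agreed. But my two groups contain the same 85 genes. Whatever mix of ciliary transport and phototransduction is on one side is exactly reproduced on the other, so it cannot create a difference.

I will do the ordinary paired analysis. For each protein I will subtract the reference partner count from the variant count, plot those differences, and run a Wilcoxon signed-rank test. If the differences are badly skewed, I will use a sign test. I will report the median change with a confidence interval, along with how many proteins lost, gained or kept their number of partners.

If the counts fall, I can say that these variants reduce the interactions detected in this assay.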